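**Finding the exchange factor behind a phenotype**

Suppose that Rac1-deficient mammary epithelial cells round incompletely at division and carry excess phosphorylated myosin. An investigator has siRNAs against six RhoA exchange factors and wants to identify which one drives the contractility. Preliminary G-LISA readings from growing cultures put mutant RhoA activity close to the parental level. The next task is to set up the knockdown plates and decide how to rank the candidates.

Find the cell cycle phase in which the genotypes differ, and rank the knockdowns there. Rac1 loss can elevate RhoA just before mitosis. Because most cells in a growing culture are in other phases, even an siRNA that abolishes this excess may seem inert.

Prepare both lines in three ways: with vehicle, at G1/S by double block with 2 mM thymidine, and in G2 with about 9 µM RO-3306 for 16–20 hours. Confirm similar enrichment by DNA content. Lyse on ice as the block ends, since released mutants may reach mitosis first. Compare genotypes at equal protein within each condition, over at least three independent experiments.

If a G2 excess emerges, test all six siRNAs under that arrest against a nontargeting control. Favor candidates that restore RhoA activity, myosin phosphorylation and rounding together. GEF-H1 deserves inclusion.

Support for the G2 timing is narrow, so let the initial comparison choose the phase. Arrest can itself change signaling, which makes rescued rounding in unsynchronized cells the final test.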